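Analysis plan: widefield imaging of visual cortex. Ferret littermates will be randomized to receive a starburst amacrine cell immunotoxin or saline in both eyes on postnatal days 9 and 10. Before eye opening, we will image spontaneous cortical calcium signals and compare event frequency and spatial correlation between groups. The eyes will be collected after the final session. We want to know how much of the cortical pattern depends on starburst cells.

Group differences in these movies arise from everything the injection does to the eye. In developing ferret, the VAChT-directed immunotoxin given at these ages thins the central retina and removes about 90% of its horizontal cells, a loss as severe as that of starburst cells. Its antibody nevertheless stains selectively and most ganglion cells survive, so neither observation will count as evidence of specificity.

We will therefore count cell classes through the full retinal depth in both groups, using ChAT, calbindin, calretinin, Brn3a and recoverin with DAPI. Horizontal cells will be identified by calbindin or calretinin labeling at the outer edge of the inner nuclear layer. In four to six sections per retina, we will score two 1-mm fields, 500 μm either side of the optic nerve head, and measure retinal thickness.

These counts will accompany the imaging results, but they cannot identify which loss alters cortical activity. We will report the group contrast as the effect of immunotoxin treatment and, given the expected depletion of several classes, interpret it as the cortical response to generally disrupted retinal circuitry.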